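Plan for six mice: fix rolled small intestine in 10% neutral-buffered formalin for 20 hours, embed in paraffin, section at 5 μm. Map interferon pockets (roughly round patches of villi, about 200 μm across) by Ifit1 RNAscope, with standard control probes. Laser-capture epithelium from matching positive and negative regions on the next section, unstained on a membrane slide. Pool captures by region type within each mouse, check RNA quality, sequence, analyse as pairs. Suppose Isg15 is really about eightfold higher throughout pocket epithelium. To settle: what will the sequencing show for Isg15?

Isg15 should come out clearly higher in the Ifit1-positive captures, at close to eightfold or somewhat under (a log2 fold change of roughly 2.5 to 3), with the same direction across the six mice.

The captures come from an unstained neighbour of the mapped section, so could they miss the pockets? The step between sections is 5 μm and a pocket is about 200 μm across, so each one extends through roughly forty sections. The next section is less than one cell diameter away and contains essentially the same patch. Only a pocket grazed at its very edge would change much. Villus outlines, crypts and the turns of the roll provide landmarks for transferring the map, even with slight stretching during mounting.

Small boundary errors also cost little. If a tenth of the positive capture were ordinary epithelium, the measured ratio would be 0.9 × 8 + 0.1, or about 7.3-fold. Because Isg15 is raised throughout the pocket, it does not matter which part is collected.

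Formalin will fragment the RNA, but 20 hours is a routine fixation, and both members of each pair share the same block and processing, so this should add noise without shifting the ratio much. Pooling improves the input, and pairing removes baseline differences between mice. Six pairs are ample for an effect this large, so the plan can go ahead as written.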